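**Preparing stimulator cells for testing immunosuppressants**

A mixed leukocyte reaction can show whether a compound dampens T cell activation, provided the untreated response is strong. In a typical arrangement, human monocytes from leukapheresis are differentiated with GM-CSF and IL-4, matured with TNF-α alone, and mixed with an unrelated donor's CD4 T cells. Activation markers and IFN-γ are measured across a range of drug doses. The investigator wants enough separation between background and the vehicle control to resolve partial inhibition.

That separation depends partly on removing IL-4 before TNF-α is given. Leaving it in yields weaker stimulators and can cut IFN-γ secretion by half or more. Omitting it from the next feed leaves a residue, and just 1 ng/mL depresses the maturation marker CCR7.

Pellet the immature cells, including nonadherent ones, and give them two or three generous washes in plain RPMI. Culture for 48 hours in new RPMI containing 10% serum, with GM-CSF (1000 U/mL) and TNF-α (20 ng/mL) as the only cytokines. Supporting evidence is limited, so first compare stimulators matured with and without IL-4.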